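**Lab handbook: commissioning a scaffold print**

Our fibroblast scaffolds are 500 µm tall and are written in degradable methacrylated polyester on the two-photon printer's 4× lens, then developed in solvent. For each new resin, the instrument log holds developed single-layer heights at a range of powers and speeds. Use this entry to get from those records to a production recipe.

The customary shortcut is to slice slightly below the logged height, but this can overshoot the workable spacing about fivefold. Overlapping layers may still collapse or separate in developer, probably because their edges are barely cured.

1. Pick exposures that single layers survive, so that simple underexposure is excluded.
2. Print 500 µm blocks at several powers and speeds, sweeping spacing to below a tenth of the shortcut value. A narrow sweep could miss every usable setting.
3. Match production line spacing, substrate treatment and development, because each affects survival.
4. Inspect developed blocks side-on and divide their height by 500 µm. Visibility before washing proves little about strength.
5. Reduce spacing when blocks are stunted, distorted or absent. Turning up power or slowing down is unlikely to mend them. Intact but oversized blocks suggest overcuring.
6. Adopt the widest spacing that repeatedly yields sound blocks near design height, then increase speed. This saves time without pulling layers apart.
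7. Image the first scaffold before and after development to confirm that the recipe transfers.

Repeat whenever resin, developer or optics change, because the size of the gap is not established across systems.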